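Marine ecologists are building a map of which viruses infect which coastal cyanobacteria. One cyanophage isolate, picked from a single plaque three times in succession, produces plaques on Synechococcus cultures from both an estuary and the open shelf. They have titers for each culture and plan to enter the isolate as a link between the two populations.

A plaque shows that something replicated without identifying it. Since two phages can survive three pickings together, an estuary specialist plus a shelf specialist could produce the same plates as one generalist. The link therefore belongs to the stock until purity is checked. Two unrelated phages should leave two genomes and may differ in shape, so assemble the assayed stock's reads de novo, review all well-covered contigs, and measure many particles by electron microscopy. Tail length scales roughly with tape measure gene length, so if two tail sizes clearly separate, provisionally assign the longer gene to the longer tail.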